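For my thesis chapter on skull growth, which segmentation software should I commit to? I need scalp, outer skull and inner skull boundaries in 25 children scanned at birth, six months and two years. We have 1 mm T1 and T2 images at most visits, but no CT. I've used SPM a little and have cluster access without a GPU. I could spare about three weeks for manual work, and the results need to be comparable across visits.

I'd commit to ANTs, using it to carry hand-drawn labels from your own age-specific templates to each scan, with corrections in 3D Slicer. It runs well on a CPU cluster, and I wouldn't trust any fully automatic skull segmentation across those ages. Adult priors fit newborns worst, so their errors can masquerade as growth.

Apply N4 bias correction, rigidly align each T2 to its T1, and build one whole-head template per age with antsMultivariateTemplateConstruction2.sh. Label three nested, filled volumes on each, using mainly T2 for the inner skull and T1 for the outer skull and scalp. Transfer them with SyN registration and label interpolation, keeping the settings and your rules for fontanelles and the lower cutoff the same throughout. Where a contrast is missing, register with the other, and check for bias by dropping that contrast from a few complete visits.

Spend about four days on the template labels and a pilot of two children at all three ages, eight on corrections (roughly 45 minutes per scan), and three on checks, including blindly repeating three scans per age. If the pilot needs much more editing than that, correct three to five heads per age and use them as atlases for joint label fusion.

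SimNIBS CHARM is the best alternative if you want something ready-made. It takes T1 and T2, needs no GPU and could give you a first draft of the two-year labels, but expect substantial repairs in the younger heads. FSL Betsurf also drafts all three boundaries, but adding T2 can worsen its outer scalp fit in newborns, so if you try it, take that surface from a thresholded T1 and check it against a few hand tracings. T2 may still help for the skull and at later visits. SPM is only worth keeping if you have infant priors that include skull and scalp. Infant FreeSurfer and iBEAT concentrate on the brain, so they won't supply your three boundaries.

Build the chapter around intracranial volume, vault dimensions and shape. Newborn skull is only one or two voxels thick at your resolution, so no software will give dependable thickness there. If you have tape head circumferences, compare them with your scalp surfaces for a free independent check at each age.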